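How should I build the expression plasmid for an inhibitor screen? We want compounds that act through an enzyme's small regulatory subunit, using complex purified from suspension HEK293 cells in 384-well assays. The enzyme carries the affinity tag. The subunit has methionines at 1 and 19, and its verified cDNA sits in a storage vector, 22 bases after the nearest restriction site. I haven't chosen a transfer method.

Whatever method you pick determines whether old flanking sequence comes along, and nothing in your purification would reveal its effects. Sequence just ahead of a gene can alter the protein made, probably by diverting initiation to a later start. If that protein still binds its partner, the preparation looks healthy.

Cutting at the nearby site would bring 22 bases and might leave you screening a subunit short of eighteen residues. Compounds that need those residues would score as inactive, although the enzyme signal could be excellent.

The evidence is limited and many leaders are harmless, but a short remnant can make a truncated, unresponsive subunit dominate, so exclude it by default. Amplify with a primer consisting of a clamp, your cloning site, a Kozak element and the beginning of the gene. Leave the second residue unchanged and add no N-terminal tag. Make a second plasmid starting at methionine 19, and sequence both from the promoter through the downstream junction. Before ordering screening plates, confirm that your subunit runs as one band about 2 kDa above that control.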